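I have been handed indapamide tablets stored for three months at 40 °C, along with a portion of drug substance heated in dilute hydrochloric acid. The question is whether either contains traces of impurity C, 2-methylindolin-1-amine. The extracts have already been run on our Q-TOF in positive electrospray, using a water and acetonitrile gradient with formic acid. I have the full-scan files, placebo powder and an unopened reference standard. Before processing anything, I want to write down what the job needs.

The main thing is to search at m/z 147.0917, keeping the calculated [M+H]⁺ at 149.1073 only as support. This N-aminoindoline oxidises easily and can appear mostly as [M+H−2H]⁺, which is 2.01565 Da lighter. If I extracted only the protonated molecule, I could pass tablets that contain the impurity. I will draw two separate traces, starting at ±0.003 Da and adjusting for our mass accuracy.

That preference has little evidence behind it, and I cannot say how much sensitivity it buys. I will therefore run fresh standard in full scan at low collision energy, then spike placebo extract. Whichever ion gives the best reproducible signal-to-noise ratio there wins. Near the detection limit, I will not insist on seeing the weaker one.

Next I need retention times. The oxidation product, 2-methylindol-1-amine, also gives 147.0917 when protonated, and no resolving power separates identical formulas. I will run that standard too if I can get it. If the 147 and 149 traces coelute with matching shapes, oxidation probably happened after the column. A separate peak points to another compound in the sample.

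Before quoting amounts, I will check that response and ion ratio hold across concentrations, between solvent and matrix, and throughout the sequence, since the extent of oxidation may drift.

If the acid sample shows no amine, I still cannot rule out hydrolysis. I will look for further oxidation at 145.0760, [M+H−4H]⁺, which could be 3-methylcinnoline. I will also run negative mode for the other half of the drug, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633, and compare the products with the loss of parent. Indapamide itself has an acylated amino group, so I will follow it at its ordinary [M+H]⁺.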